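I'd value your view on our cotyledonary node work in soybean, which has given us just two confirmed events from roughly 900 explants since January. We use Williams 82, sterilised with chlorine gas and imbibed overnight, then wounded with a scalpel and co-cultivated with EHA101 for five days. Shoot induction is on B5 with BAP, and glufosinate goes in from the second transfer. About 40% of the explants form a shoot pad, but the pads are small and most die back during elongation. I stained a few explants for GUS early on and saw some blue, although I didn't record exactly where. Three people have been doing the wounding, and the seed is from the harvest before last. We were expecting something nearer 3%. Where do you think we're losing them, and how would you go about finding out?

My best bet is that you are losing them at the node, with too few cells that are both transformed and able to regenerate. Healthy Williams 82 should form pads on most explants, so 40% points to trouble before selection. The later dieback is probably largely glufosinate removing untransformed tissue.

I would suspect these causes, in order:

- The wounding may be off target. Deep cuts destroy the axillary meristem, while shallow ones leave the primary bud to grow as an escape. Under a dissecting microscope, remove that bud and make about ten cuts, roughly 0.5 mm deep, across the node.
- The seed may have lost vigour, which soybean does quickly. Get a fresh lot if germination is below about 90%, and limit chlorine to 16 hours.
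- Delivery may be weak or the wounds browning. Use 200 µM acetosyringone, 400 mg/L cysteine and 1 mM DTT during co-cultivation at 22 to 24°C.
- Selection may be too harsh. Around 5 to 6 mg/L glufosinate for induction and 3 to 5 mg/L for elongation is a sensible start.

To separate these, have each person wound 40 explants from each of the old and fresh seed lots, using one inoculum. Stain ten per group after co-cultivation, split them through the node and record where the blue lies, since staining on the cotyledon or hypocotyl will not give events. Use an intron-containing GUS to exclude bacterial staining. Score pads on the rest at 14 days, alongside some uninfected explants.

Differences between people implicate wounding, and differences between lots implicate seed. Good pads only on uninfected explants suggest infection stress, so try three days of co-cultivation. If pads improve but still die, stain some at four weeks. Large blue sectors would point to selection or elongation conditions, so lower the glufosinate, trim dead tissue fortnightly and check that the medium contains GA3 and zeatin riboside.

If operator differences persist, switch to the half-seed method without scalpel scoring, which depends less on skill.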